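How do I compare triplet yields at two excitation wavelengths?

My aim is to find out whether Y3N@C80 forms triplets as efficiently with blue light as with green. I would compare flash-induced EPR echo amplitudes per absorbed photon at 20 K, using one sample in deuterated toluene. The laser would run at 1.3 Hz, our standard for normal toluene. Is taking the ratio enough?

An echo reflects one flash's yield only if earlier triplets have gone. Yours last a few tenths of a second, apparently about a third longer in deuterated toluene than in normal toluene, so leftovers at 1.3 Hz could bias the ratio.

On that same sample, scan the flash-to-echo delay across about five expected lifetimes and fit the slow decay for τ. Cut the rate in half repeatedly until τ and the amplitude per shot settle. Then collect both wavelengths at no more than 1/(5τ), which holds leftovers under 1%, and take your ratio from those amplitudes.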